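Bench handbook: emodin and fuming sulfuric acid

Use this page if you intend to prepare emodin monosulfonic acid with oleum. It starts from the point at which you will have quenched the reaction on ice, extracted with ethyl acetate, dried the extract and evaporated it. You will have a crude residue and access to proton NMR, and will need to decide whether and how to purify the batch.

1. Record a baseline spectrum. Keep the batch even if it shows several sulfonated products, since this composition is temporary.
2. Stir the residue in acetonitrile/hexane for three hours at room temperature. In this crude, di- and trisulfonated emodin lose their extra acid groups in about that time, leaving one monosulfonic acid.
3. Repeat the spectrum after one and three hours, so that you judge the material you will actually purify.
4. Once one product remains, purify it on silica with 10:1 ethyl acetate/ethanol, planning on about three quarters of the theoretical yield.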